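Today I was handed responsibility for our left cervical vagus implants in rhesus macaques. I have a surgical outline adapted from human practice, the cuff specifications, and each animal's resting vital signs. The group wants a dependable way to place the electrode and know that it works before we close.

I cannot trust an apparently single nerve, because the rhesus sympathetic trunk may share the vagal epineurium. Leaving that intact could put both in my cuff. I will trace the trunk under magnification and separate it first, opening any shared covering while sparing fascicles.

With the animal breathing spontaneously on propofol, I will run 30-second trains, since slowing takes about 15 seconds. I want respiratory rate reproducibly down more than 20%, with little cardiac change. Tachycardia is a tentative warning, so I would check for trapped trunk, reseat, and retest. Its absence cannot prove selectivity.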